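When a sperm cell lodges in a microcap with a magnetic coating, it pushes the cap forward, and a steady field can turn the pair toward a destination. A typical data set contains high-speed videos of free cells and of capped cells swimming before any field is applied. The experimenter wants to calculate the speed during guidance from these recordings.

Every track is built from repeated strokes, so speed equals beat frequency, f, times advance per stroke, s.

At this scale, thrust balances viscous resistance. For a given waveform, adding a cap therefore reduces s, typically by about half.

A uniform field supplies torque but no net pull. With the waveform held fixed, its suppression of head yaw would improve s by only a few percent. Yet the waveform itself depends on the forces at the tail's base, so it cannot be assumed fixed. This probably explains why 5–10 mT can raise s about 1.6-fold while f stays steady. Hence

guided speed ≈ f × 1.6s = 1.6 × field-free capped speed.

The coefficient is empirical and comes from sparse evidence on bull sperm in warm, watery medium. To determine your own, collect three-second recordings near 500 frames per second in both field states. Find speed after 0.1-second smoothing, divide by the frequency of flagellar bending, and compare the two values of s. Verify that the increase disappears with the field and that empty caps remain stationary.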